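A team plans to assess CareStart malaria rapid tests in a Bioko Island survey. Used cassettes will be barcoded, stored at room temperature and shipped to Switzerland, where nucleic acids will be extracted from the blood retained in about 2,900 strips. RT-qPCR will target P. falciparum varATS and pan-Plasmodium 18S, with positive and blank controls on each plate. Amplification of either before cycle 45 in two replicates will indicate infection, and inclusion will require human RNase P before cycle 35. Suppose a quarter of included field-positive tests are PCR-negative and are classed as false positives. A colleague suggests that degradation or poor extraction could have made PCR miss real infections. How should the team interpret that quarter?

The team can reasonably read that quarter as mostly true false positives for current infection. Degradation or poor extraction is unlikely to explain much of it.

Every included strip has yielded amplifiable human RNase P, so badly degraded, inhibited or failed extracts are already excluded. The remaining question is whether parasite targets could vanish while the human target survives. A rapid test typically needs roughly 100 parasites per microlitre, or about 500 in a 5 µL sample. Each carries dozens of varATS copies and abundant 18S RNA. Even disregarding the RNA, that gives roughly ten thousand or more targets, within an order of magnitude of the RNase P copies in the same blood. Both undergo the same storage and extraction, and the parasite assays have a more generous cycle cutoff, with either target sufficing. A few very sparse infections may be missed, but hardly a quarter of positives.

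The likeliest explanation is HRP2 antigen, which persists for weeks after parasites are cleared. The quarter describes the share of positive tests that are false, so it should not be reported as 75% specificity.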